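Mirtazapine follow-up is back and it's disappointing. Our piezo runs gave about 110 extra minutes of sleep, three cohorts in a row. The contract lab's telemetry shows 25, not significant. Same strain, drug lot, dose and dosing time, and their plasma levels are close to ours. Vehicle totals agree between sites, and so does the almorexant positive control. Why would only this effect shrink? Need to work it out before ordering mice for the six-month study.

Most likely your piezo system is scoring quiet, sedated wakefulness as sleep. Mirtazapine is a potent antihistamine and can leave mice still and breathing regularly while awake by EEG. The error depends on the drug, so your controls can't rule it out. Almorexant produces real sleep, so both methods can agree on it, and a scoring bias would repeat in every cohort.

Ask the contract lab to count motionless wake in their existing EEG/EMG and activity records, over your analysis window. About 85 extra minutes relative to vehicle would explain the gap. Have them hand-score a blinded sample too, since drug-altered EEG can fool their autoscoring.

If that's inconclusive, record piezo and EEG simultaneously in six to eight mice, crossing over vehicle and mirtazapine. Calculate piezo minus EEG sleep separately for light and dark. Any excess under mirtazapine over vehicle is false gain. Hold the order meanwhile. If 25 minutes stands, power for that with EEG as the endpoint, or reconsider the compound.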